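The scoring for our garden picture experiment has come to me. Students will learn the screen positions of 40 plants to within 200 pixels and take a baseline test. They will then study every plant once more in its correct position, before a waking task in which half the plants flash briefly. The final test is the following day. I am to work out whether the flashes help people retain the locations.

Which point should I measure from? When approximate learning ends with an uncorrected test, people tend to reproduce their own misplacements the next day. A question about stability then calls for the distance from each person's baseline answer.

Our students, though, study the correct positions after baseline. Someone who puts the fern too far left, sees where it belongs, and gets it right tomorrow has done just what we asked. Measuring from the baseline answer would count that correction as forgetting. The true position is the proper reference here, and the ordinary score applies.

I'll match flashed and unflashed plants on baseline error, so that neither set starts with an advantage. For every final placement, I'll calculate the straight-line distance to the correct position. Then I'll average those errors for each student in each condition and run a paired comparison, reporting the difference with its confidence interval. Lower error for flashed plants will mean better retention. Distance from the true location goes into the plan as the primary outcome.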